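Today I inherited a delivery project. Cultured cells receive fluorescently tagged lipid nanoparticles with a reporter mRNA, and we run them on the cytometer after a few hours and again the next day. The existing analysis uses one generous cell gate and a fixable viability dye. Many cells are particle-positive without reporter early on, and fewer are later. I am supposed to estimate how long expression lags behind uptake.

I should back-gate the particle-positive, reporter-negative cells onto scatter and test their health before estimating any lag. The particles can quickly injure cells, leaving them with reduced forward scatter, almost normal uptake and hardly any reporter. An amine-reactive dye can pass roughly half of these as live. That evidence is limited to eFluor 450 at one dilution in HeLa, so I need to test our dye on particle-treated cells. Heat-killed controls cannot settle it.

After removing debris and doublets, I will compare treated with untreated scatter and gate the main and low-scatter groups separately. I will stain unfixed cells with 5 µg/mL propidium iodide and titrated Annexin V in calcium-containing binding buffer for 15–30 minutes, in the dark at room temperature, then dilute with that buffer and acquire without washing.

Only unstained cells in the main group belong in my lag estimate. I will still report both groups' frequency, uptake and expression. I also need absolute counts at each time, because the early negatives may have disappeared instead of catching up.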